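When "activated" vinculin fails to form droplets with its partner talin, it is easy to conclude that opening vinculin achieves nothing. But two contacts hold this adhesion protein shut, and the familiar mutant weakens only one. Disrupt both, and droplets form.

Similarly, mouse nerves lacking the channels TRPA1 and TRPV1 still release the peptide CGRP in 30 mM lidocaine, through a separate mechanism. At 10 mM, release needs the channels. In both cases, a second mechanism preserves the outcome and makes the first look unimportant.

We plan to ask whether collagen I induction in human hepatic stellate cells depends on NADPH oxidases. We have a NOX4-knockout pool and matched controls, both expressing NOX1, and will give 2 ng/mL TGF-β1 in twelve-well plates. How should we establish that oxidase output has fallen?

NOX1 could maintain collagen induction as the second contact keeps vinculin shut, so that we underestimate oxidase dependence. Unlike the nerves, these cells have no known stimulus dose that separates the routes.

The knockout can lose its induced H₂O₂ rise yet make more at rest through NOX1, whose expression holds steady while the shared subunit p22phox climbs. Not every laboratory finds this, so check our pool.

1. Run Amplex Red on both genotypes after 24 hours, with and without TGF-β1.
2. Compare all four rates per milligram of protein per hour. Low and flat means depletion; high and flat suggests another source.
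3. Measure p22phox, NOXO1, NOXA1 and RAC1 alongside the isoforms.
4. Silence NOX1 with siRNA in the knockout, since stable double knockouts may be unobtainable. Require both H₂O₂ and collagen induction to fall before inferring redundancy.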